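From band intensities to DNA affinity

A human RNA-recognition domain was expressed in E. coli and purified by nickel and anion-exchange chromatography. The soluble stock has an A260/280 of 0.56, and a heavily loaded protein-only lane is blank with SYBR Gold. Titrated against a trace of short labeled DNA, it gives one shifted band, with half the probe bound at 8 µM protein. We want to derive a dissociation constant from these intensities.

For single-site binding, Kd = [P][D]/[PD], so the shifted fraction is f = [P]/(Kd + [P]), where [P] is available protein.

When bacterial RNA co-purifies and occupies a fraction q of the protein, [P] is roughly (1 − q) times the total. Binding then looks too weak, and an RNase-treated comparison is needed.

Here the low absorbance ratio and blank stained lane show that q is effectively zero. With DNA at trace levels, total protein therefore stands for [P], and the ordinary fit applies without pretreatment. Setting f = 0.5 gives an apparent Kd of about 8 µM.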